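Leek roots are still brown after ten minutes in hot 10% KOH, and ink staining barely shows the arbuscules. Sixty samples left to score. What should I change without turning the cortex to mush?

They are probably undercleared, so I would use fresh 10% KOH for longer at a lower temperature. Try 60 °C for 30, 45 and 60 minutes on spare 1 cm pieces, or leave them overnight at room temperature. Stop when the cortex is translucent but still holds together in forceps. A pale straw colour is fine.

If they are translucent but still brown, the problem is pigment. Rinse, then bleach at room temperature in fresh 0.5% ammonia with 0.5% hydrogen peroxide for 5 to 15 minutes, stopping once pale, since overbleaching weakens staining.

If pale roots still stain poorly, suspect leftover alkali. Rinse well, acidify in 1% HCl for five minutes, then stain in 5% ink in household vinegar for three to five minutes at 90 °C. Destain for about 20 minutes in water with a few drops of vinegar. Inks vary, so include a root you know is colonised, and fall back on 0.05% trypan blue in lactoglycerol if that fails too.

Settle the method on two or three samples before committing all sixty, and keep the rest in 50% ethanol meanwhile. Tissue cassettes let you move softened roots between solutions without handling them. Score fine laterals at 200 times magnification, and recheck a few earlier samples, as their arbuscules may have been undercounted.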